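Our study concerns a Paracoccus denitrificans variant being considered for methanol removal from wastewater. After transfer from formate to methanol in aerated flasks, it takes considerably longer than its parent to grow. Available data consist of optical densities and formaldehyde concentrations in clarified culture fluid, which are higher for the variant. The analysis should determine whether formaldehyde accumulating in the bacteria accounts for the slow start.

The primary outcomes will be intracellular formaldehyde and viability. Culture fluid cannot settle the question, because a variant that loses metabolites readily may lag and release severalfold more formaldehyde with no internal excess.

1. Both strains will enter methanol medium at an OD600 near 0.2 to provide enough cells during the lag. Lanthanide content will be held constant, since it can alter internal peaks.
2. Every two to three hours until growth resumes, we will withdraw over 5 mL, record OD600 and plate for colonies. Early samples matter because the internal peak may come hours before the external one.
3. We will immediately spin 5 mL at 16,000 × g and reserve all the fluid for Nash and formate assays.
4. Pellets will be suspended in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. A pilot will set this volume so that the parent reads clearly above blank.
5. Suspensions will undergo five one-minute bead-beating rounds, each followed by two minutes on ice, and then be centrifuged.
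6. Triplicate 50 µL portions of lysate will react for 20 minutes with 50 µL of 34 mM Purpald in NaOH. After adding a fixed volume of 33 mM sodium periodate, we will read at 550 nm against fresh 0.1–100 µM standards.
7. Lysate concentration will be multiplied by resuspension volume and divided by total cell volume, obtained from cell number and mean size under the microscope.
8. We will check spike recovery and estimate carryover as residual fluid volume times external concentration.

Internal excess coinciding with cell death will support toxicity. Parental internal levels and stable survival, with elevated external formaldehyde and formate, will suggest carbon loss. These patterns are correlational and come from a few Methylobacterium mutants, so our parent will provide the benchmark. The estimates will combine periplasm and cytoplasm and will not predict tolerance of formaldehyde in incoming wastewater.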